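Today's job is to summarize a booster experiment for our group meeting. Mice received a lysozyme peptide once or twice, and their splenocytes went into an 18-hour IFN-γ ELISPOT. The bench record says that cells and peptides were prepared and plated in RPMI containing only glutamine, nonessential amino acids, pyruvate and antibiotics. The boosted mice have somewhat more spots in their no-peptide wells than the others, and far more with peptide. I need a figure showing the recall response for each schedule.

These cells were handled entirely in protein-free RPMI. Background confined to one group would make me suspect the medium if it were a proprietary formula, since those can contain ingredients that stimulate cells from particular immunizations. Here no such supplement was present, and the assay already uses the medium I would switch to. I will subtract no-peptide spots from matching-peptide spots for each mouse as usual, then plot the differences by schedule with the backgrounds alongside. Lingering activation from the boost is plausible, although these counts do not prove it.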